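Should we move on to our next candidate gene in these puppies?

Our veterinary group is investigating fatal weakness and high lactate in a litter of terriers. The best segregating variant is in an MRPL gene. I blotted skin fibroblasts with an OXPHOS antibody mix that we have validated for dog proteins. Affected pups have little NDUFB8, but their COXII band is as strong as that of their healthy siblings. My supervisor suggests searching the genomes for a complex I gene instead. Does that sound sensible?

**Accepted answer:** Keep your candidate. Your mix judges complex IV solely by COXII (MT-CO2). Since mitoribosomes synthesize it, you would expect it to disappear, but it can remain abundant in fibroblasts whose other complex IV subunits and activity have dropped. A combined defect then passes for a pure complex I problem, however sick the patient.

Before changing direction, measure respiratory chain activities and blot COX4 with an antibody that recognizes the canine protein. Run it on a second membrane to avoid overlap with NDUFB8, and use total protein for loading. Activity below your healthy dog range makes complex IV deficient, while consistently low COX4 shows reduced abundance. You need normal activity plus several normal subunits to clear it.

To test the gene directly, give affected and healthy cells either wild-type cDNA or control vector, and compare affected/healthy ratios within each treatment. The deficits should improve only with the cDNA, although COXII may never move.

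This caution rests on a few human cases, and COXII does fall in some mitoribosomal disorders. If you froze heart or muscle, assay that too, as it may be more strongly affected.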